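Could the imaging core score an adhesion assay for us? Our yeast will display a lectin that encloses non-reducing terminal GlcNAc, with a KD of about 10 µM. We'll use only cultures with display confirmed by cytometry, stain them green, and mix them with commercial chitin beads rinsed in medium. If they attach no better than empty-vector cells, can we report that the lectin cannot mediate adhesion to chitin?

Poor display would be a reviewer's first objection, and your cytometry answers it. However, the claim also assumes that one particular site on the target is available. Where such sites are obstructed, binding understates what is there. The glycolipid lipoarabinomannan, for example, is detected more sensitively in a sandwich antibody assay after its esters are removed, probably because they cover the antibodies' sites.

For you, the site is a single end per chitin chain, and the likely obstruction is crystalline packing. Many lectins on a cell add no strength unless several find ends together, so you could report a capable adhesin as inactive.

A negative on untreated beads would therefore not support your claim. Please partially digest some with mixed endo- and exochitinases first, which can turn no specific adhesion into heavy attachment. We have no validated conditions, but suggest 0.1–1 mg/mL at pH 6 and 25 °C for 15, 60 and 240 minutes. Check that the beads remain whole, wash out the soluble sugars, and send both strains on both digested and untreated beads.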